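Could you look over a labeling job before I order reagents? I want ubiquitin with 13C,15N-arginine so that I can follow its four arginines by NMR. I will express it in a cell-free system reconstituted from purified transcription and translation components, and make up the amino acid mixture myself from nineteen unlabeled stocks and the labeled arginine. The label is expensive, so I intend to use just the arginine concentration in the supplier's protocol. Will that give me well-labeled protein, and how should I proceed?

Yes, the supplier's concentration is enough.

The dose does need special care when ubiquitin is expressed in living E. coli BL21(DE3) in M9. There, incorporation stays low up to about 40 mg/L of labeled arginine and is high at 80–120 mg/L, so economizing wastes label. Results differ between labs, and anyone using those cells should start in the higher range and measure incorporation before scaling up.

Your reaction, however, is built from purified components. It neither makes arginine nor breaks it down, and the only arginine you supply is labeled. Nothing dilutes or diverts the label, so extra would add cost without improving enrichment.

Here is how I would do it.

1. Use the version of the reaction buffer that comes without amino acids, so that your mixture is their only source.
2. Prepare the nineteen unlabeled amino acids at the specified concentrations.
3. Add labeled arginine at the specified molar concentration. Calculate the mass from the formula weight on the vial, which accounts for the isotopes and any hydrochloride.
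4. Assemble a small reaction with your ubiquitin template, and incubate it for the recommended time at the recommended temperature.
5. Run a little on a gel and estimate the yield, so that you know what volume will supply an NMR sample.
6. If you want a routine identity check, measure the intact mass. Each fully 13C,15N-labeled arginine adds about 10 Da, so your protein should be about 40 Da heavier than its unlabeled counterpart.
7. Scale up with the same concentrations, purify the protein, and exchange it into your NMR buffer.

You can expect enrichment close to that of the arginine you buy. Order enough for the pilot and the full reaction at the standard concentration, and go ahead as you planned.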